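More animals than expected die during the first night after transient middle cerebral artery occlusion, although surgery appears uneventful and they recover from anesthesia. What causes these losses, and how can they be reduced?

The likeliest cause is brain swelling from a very large infarct. Assuming you use a filament, next comes subarachnoid hemorrhage from vessel perforation, which can go unnoticed during surgery. Temperature disturbance and dehydration add to both.

Necropsy the next few casualties promptly. A swollen hemisphere with midline shift indicates edema, while clot around the circle of Willis indicates perforation. If you find neither, look at aftercare, neck bleeding and airway injury.

For edema, shorten the occlusion, typically to 60 minutes in rats or 30 to 45 in mice. For perforation, use a silicone-coated filament matched to body weight and stop at slight resistance, ideally guided by laser Doppler. A shorter coating also helps spare the hypothalamic supply.

Check temperature during recovery, because rats often become hyperthermic while mice get cold. Warm only half the cage, give warm subcutaneous saline (10 to 20 mL/kg) after surgery and that evening, and provide analgesia and wet mash on the floor. Operate early so you can assess them for several hours, and add a late check with clear humane endpoints.

If losses stay above roughly 10 to 20%, review them with your veterinarian and consider distal occlusion, which has much lower mortality. Record deaths by group, since losing the largest strokes biases your results.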